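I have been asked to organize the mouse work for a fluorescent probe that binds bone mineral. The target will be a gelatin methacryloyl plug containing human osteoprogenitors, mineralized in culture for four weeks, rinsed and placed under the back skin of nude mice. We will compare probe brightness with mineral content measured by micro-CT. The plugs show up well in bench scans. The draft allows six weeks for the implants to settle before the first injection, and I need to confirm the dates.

The CT signal in these plugs comes from calcium phosphate laid down in culture, where the medium keeps supplying the conditions for deposition. Implantation ends that support. Skin provides no bone-forming cue, and our protocol adds no osteoinductive factor such as BMP-2. I should expect detectable mineral during weeks 1 to 3 and little or none from about week 5. At week 6, a perfectly good probe could look useless because its target has been resorbed.

The biggest change is therefore to move the injections forward. My steps are these.

1. I will confirm that nobody adds BMP-2 at surgery. If the six-week wait came from a paper that used it, only that paper's untreated arm applies to us.

2. For new batches, I will add a supersaturated calcium and phosphate treatment to the osteogenic medium for the first three days of induction, which helps early visibility. I will scan every plug before surgery, remembering that a bright plug can still disappear.

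3. I will scan a few pilot mice at implantation and weekly through week 5, with one fixed threshold and a hydroxyapatite phantom. The evidence for this timing is thin, and our donor, gel and mineral load may shift it.

4. For each plug, I will calculate mineral content as mineralized volume times mean mineral density. Dividing by that plug's baseline content gives its retention.

5. I will pair probe imaging with CT at about weeks 1, 2 and 3, and collect the implants by week 3, or sooner if pilot retention falls substantially before then. Histology will confirm the mineral.

If the chemists need to follow one target for months, I will add BMP-2 at implantation. Some mineral may then come from mouse cells, so I would verify its origin before describing it as made by human cells.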